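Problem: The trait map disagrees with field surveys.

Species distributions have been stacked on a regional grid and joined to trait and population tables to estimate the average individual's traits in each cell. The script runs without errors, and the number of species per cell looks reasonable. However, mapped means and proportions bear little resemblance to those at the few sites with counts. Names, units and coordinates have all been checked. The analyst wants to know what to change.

Cause: Maps like this often arise when each species is weighted by its total population divided by its range area. That spreads the population evenly, so a species can dominate the calculation in places where it is rare. The error may buy almost nothing, because abundance shifts a mean only when it covaries with the trait, and locally the two can be nearly independent. Plausible richness is no reassurance, since lists of equal length can contain different species.

Remedy: Rebuild the map with all species weighted equally, then make any other weighting prove its value.

1. Confirm that ranges match the survey season, are clipped to elevation limits and lie on an equal-area grid. Restore any species dropped for lacking a population estimate.
2. Put skewed traits, including mass and generation length, on a log scale.
3. Replace the density weights with 1/S, where S is the cell's species count. This is the key repair. Means become the sum of trait values over S, and proportions become the category's species count over S. Treat nomads, altitudinal migrants and full migrants as distinct categories.
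4. Test log abundance against each trait inside each counted site, using correlation for continuous traits and analysis of variance for categories. Where the association is strong, equal weights will understate the contribution of common species.
5. At well-spaced, held-out sites, calculate Σnt/Σn from effort-corrected counts n and trait values t. Regress the mapped values on these, recording slope and R².
6. Repeat with abundance weights on matching species sets, and reinstate them only for metrics that validate better.

What may remain: Mapped contrasts may still be under half their true size, and functional divergence tends to stay poor under any weighting. The evidence is largely limited to North American winter birds on a 20 km grid, and detectability and rounding in the counts may flatter equal weights. Validate afresh for your system, and prefer sound local abundance data where available.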